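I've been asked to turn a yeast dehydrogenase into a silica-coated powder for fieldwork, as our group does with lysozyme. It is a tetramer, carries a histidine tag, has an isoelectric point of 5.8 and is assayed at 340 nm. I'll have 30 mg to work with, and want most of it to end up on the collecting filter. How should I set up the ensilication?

The easy course is to borrow the lysozyme recipe, which means carrying a setting over to a quite different subject. Defaults flatter whatever lies near their optimum and make everything else look poor. I remember this from neuroscience: keeping only the busiest time points makes recorded navigation cells show a clearer pattern than simple simulated ones, while random sampling reverses the order.

My inherited setting would be Tris at pH 7. That suits basic proteins like lysozyme, but mine is acidic and probably attracts anionic silica weakly. I could get an empty filter and decide that the enzyme can't be coated.

So I'll start with 50 mM glycine at pH 7.4, which can capture such proteins almost completely, and watch for pH drift. Few proteins have been tried, so I'll compare it with Tris and Tris plus 20 mM calcium chloride. I'll skip magnesium, whose precipitate can leave most protein uncaptured. Each trial gets 1 mL of enzyme at 1 mg/mL and prehydrolysed tetraethyl orthosilicate at 1:50. After an hour I'll spin, wash, and choose the condition with least protein left in the liquids.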